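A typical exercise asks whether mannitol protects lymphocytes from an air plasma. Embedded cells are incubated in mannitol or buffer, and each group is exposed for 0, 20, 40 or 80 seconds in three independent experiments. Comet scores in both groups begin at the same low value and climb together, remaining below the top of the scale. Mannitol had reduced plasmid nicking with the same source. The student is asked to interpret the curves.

A comet score counts damage from reagents as well as from exposure. This matters when a scavenger harms cells: carboxy-PTIO protects plasmid but can itself give lymphocytes about 60% damage, with or without plasma. Because it seems harmless or protective in other settings, always inspect your own unexposed, scavenger-treated cells. Here, the zero-second mannitol slides are that control, and they match buffer. The ordinary reading therefore stands, and mannitol gave no protection under these conditions. Proceed to consider poor uptake, depletion or an uninvolved target.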